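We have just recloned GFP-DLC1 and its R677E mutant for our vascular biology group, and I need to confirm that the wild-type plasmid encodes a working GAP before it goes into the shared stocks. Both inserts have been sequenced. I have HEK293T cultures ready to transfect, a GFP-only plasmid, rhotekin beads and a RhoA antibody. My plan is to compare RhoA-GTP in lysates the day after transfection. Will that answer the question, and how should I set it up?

Yes, go ahead with the pull-down. Lysates can mislead when a GAP suppresses a local pool of Rho without changing the total, as DLC1 can at the basal membrane of primary endothelial cells. That situation calls for imaging the basal pool. You are checking a plasmid in HEK293T cells, where inhibition by DLC1 does show up in bulk RhoA-GTP.

1. Transfect equally dense cultures with GFP, wild type or R677E. Retain the GFP dish, because the catalytically dead mutant can behave as a dominant negative.
2. Confirm that a large and similar share of cells is green in every dish, as untransfected cells dilute the effect. Give all dishes the same serum conditions.
3. Lyse on ice in cold, magnesium-containing pull-down buffer with protease inhibitors. Clear the lysates promptly, since RhoA keeps hydrolyzing GTP after lysis.
4. Equalize protein amounts and set aside an input sample from each. Load spare lysate with GTPγS or GDP to provide positive and negative controls for the beads.
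5. Rotate the samples with rhotekin beads at 4 °C for the supplier's recommended time, wash, and elute in sample buffer.
6. Blot eluates and inputs for RhoA without saturating the bands. Probe the inputs for GFP to confirm comparable amounts of full-length fusion protein.
7. Divide bound RhoA by input RhoA, since total abundance can vary with the construct. Express each ratio relative to the GFP sample from the same run.
8. Repeat for at least three independent transfections.

A consistent reduction with wild type, absent with R677E, shows that your clone has GAP activity and can go into the stocks. A mutant value above the GFP value would fit dominant-negative behavior. If wild type shows no reduction, check expression and the bead controls before remaking the plasmid.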